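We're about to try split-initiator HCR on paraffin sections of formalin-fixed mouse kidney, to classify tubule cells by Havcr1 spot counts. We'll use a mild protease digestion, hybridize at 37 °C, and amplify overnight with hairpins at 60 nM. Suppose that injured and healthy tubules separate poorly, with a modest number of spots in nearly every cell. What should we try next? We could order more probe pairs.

Before adding signal, consider that your last step leaves a large supply of self-assembling reagent on the tissue all night. Any such reagent that occasionally deposits without its cue will lay down a floor of counts everywhere, and improving recognition of the target won't remove that floor.

In human paraffin sections, overnight hairpins at 60 nM can give nonspecific signal, probably from sticking or uninitiated polymerization. I can only suspect the same in mouse kidney. If it holds, healthy cells would be pushed up towards the injured ones, and you might infer diffuse injury or discard a useful marker. Kidney is also strongly autofluorescent, so first compare a section lacking probes with one lacking hairpins. Spots in both suggest the tissue itself, whereas extra spots in the first implicate the hairpins.

If it is the hairpins, adjust their concentration before sacrificing incubation time, because a brief amplification could leave true spots too dim for this tissue. Try a tenfold drop to 6 nM each, a 1 in 500 dilution of 3 µM stocks, still for 12 to 16 hours. One laboratory finds this cleaner in human material, with spots that serve for classifying cells. Test it beside 20 and 60 nM on serial sections, each with its own no-probe control, and settle on the lowest at which plainly injured tubules remain detectable.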